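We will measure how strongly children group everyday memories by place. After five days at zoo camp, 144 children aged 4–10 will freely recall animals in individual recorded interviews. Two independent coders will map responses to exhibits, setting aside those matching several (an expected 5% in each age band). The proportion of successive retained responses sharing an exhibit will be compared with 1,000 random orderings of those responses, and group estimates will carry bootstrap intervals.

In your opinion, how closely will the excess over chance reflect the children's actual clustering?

Shuffling each child's own responses gives a chance baseline that accounts for list length and how many animals came from each exhibit. Setting aside ambiguous responses could matter, because each deletion joins two items that were not originally adjacent. However, losing 5% means only about one retained transition in twenty is newly created, and these can fall either within or between exhibits. The shuffles use the same retained items, and the loss is equal across ages, so there is little room to manufacture or conceal clustering or an age trend.

The excess over chance should closely reflect how strongly children group their recall by exhibit, with the bootstrap intervals conveying the sampling uncertainty.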